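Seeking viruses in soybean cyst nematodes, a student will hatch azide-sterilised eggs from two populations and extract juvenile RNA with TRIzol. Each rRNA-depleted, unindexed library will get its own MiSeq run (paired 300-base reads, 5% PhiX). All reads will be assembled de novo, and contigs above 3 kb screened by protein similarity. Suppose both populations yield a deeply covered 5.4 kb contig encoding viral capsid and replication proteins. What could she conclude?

Let's follow everything that can end up in that contig. We start with eggs, hatch juveniles, extract RNA, remove rRNA and make a library. Then we add something that never passed through a nematode: PhiX, a library of bacteriophage DNA. Its genome is 5,386 bases long and encodes capsid and replication proteins.

Where do those reads go? With indexed samples, most PhiX reads are set aside during demultiplexing. Here we have no indices, and all reads enter the assembly. If a run gives roughly 20 million pairs, 5% is a million pairs, enough for coverage in the tens of thousands or more. We should get an essentially complete genome that passes the 3 kb filter and matches viral proteins strongly. Separate runs offer no independent confirmation, because we added the same DNA to both.

Could the assembler instead have invented the sequence? Chimeric joins happen, but they are very unlikely to build the same coherent, deeply covered genome twice. We are probably looking at a correct assembly of a real molecule. Could it be a nematode RNA virus that happens to be this size? That is possible, but we would then expect it alongside PhiX, as a second contig with different protein matches.

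So she has almost certainly reassembled the phiX174 control, and can conclude nothing about nematode infection from this contig. We would align it to the PhiX reference, expecting near identity, allowing for a shifted start because the genome is circular. She should then remove PhiX reads, reassemble and screen again, particularly for RNA-dependent RNA polymerases. Any remaining candidate should be checked by RT-PCR on fresh juvenile RNA, with a control lacking reverse transcriptase.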